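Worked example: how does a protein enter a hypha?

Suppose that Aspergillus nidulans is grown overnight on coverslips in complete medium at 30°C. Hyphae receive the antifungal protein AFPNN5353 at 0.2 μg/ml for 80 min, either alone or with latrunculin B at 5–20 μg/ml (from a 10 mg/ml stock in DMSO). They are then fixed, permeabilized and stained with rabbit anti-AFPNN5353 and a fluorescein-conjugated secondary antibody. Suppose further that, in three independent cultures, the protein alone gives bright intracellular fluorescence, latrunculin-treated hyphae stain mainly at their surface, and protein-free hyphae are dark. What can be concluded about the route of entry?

Consider what a hypha experiences. After a night in rich medium, it is extending at its tips and continually retrieving membrane through actin patches just behind them. When the protein arrives, it binds the surface and has 80 minutes to accumulate inside. If latrunculin B arrives too, actin monomers are sequestered and the patches disappear within minutes. Endocytosis stalls, while the protein can still reach the wall and membrane. The drug remains throughout the incubation, and a brief rinse before fixation would leave little time for uptake to resume.

The hypha also meets DMSO, which could in principle alter its membrane and reduce uptake. However, your stock is diluted 500- to 2,000-fold, giving only 0.05–0.2% solvent. Aspergillus grows readily at those levels, and substantial membrane effects generally take concentrations of a few percent. A matched vehicle control would be tidy, but DMSO is not a credible cause of a switch from bright internal staining to surface staining.

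Losing actin also stops tip growth and disturbs secretion, so could the hypha simply be too unwell to take anything up? Over 80 minutes, it should swell at the tips while remaining alive and metabolically active, and a leaky, dying cell would tend to admit more protein. An indirect effect on another entry route is possible, but less likely than the direct block of endocytosis. Both groups undergo the same fixation and permeabilization, so processing is unlikely to explain the difference, and the dark protein-free hyphae show that the signal depends on the added protein.

You can conclude that AFPNN5353 enters by an actin-dependent process, most likely endocytosis, while its surface binding does not need intact actin filaments. Passive passage across the membrane is unlikely to be the main route at this concentration. The experiment does not identify a receptor or a particular endocytic pathway.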